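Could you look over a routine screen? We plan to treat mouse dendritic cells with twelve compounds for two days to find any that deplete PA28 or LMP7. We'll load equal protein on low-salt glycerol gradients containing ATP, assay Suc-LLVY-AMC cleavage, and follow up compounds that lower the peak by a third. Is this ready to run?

Slower growth in treated dishes is the obvious worry, but equal protein loading allows for differing cell yields. What concerns me is that you infer the presence of two parts from the output of a whole mixture. When other parts can sustain the work or fill a vacancy, output need not follow a loss.

In mouse macrophages, the peak can survive PA28 removal almost intact, possibly because 19S-capped particles supply most of it. Standard β5 replaces missing LMP7, and labs report lower, similar or higher cleavage, for unknown reasons. I suspect your cutoff could likewise discard real hits, though dendritic cells need their own check.

Cleavage isn't a dependable test for either loss, so blot every sample for both PA28β and LMP7, and call depletion from the bands. Before screening, put wild-type, PA28-deficient and LMP7-deficient dendritic cells through your exact preparation. See whether each peak moves, and which way, and keep an activity cutoff only if the separation exceeds replicate scatter.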